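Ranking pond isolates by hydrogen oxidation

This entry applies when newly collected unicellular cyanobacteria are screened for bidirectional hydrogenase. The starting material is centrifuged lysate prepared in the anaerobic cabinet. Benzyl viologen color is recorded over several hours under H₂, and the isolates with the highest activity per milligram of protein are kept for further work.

1. Desalt every lysate inside the cabinet, because excluding air may not by itself prevent low rates and early stalling. Wash a 5 mL column with 25 mL of anoxic buffer (50 mM phosphate, pH 6.8, 10% glycerol), apply 0.5 mL, and recover about 2.5 mL.
2. Quantify the recovered protein and bring it to 0.5 mg/mL with 2.5 mM freshly dissolved reduced glutathione, which prolongs activity. These first two steps matter most, as skipping them can halve the peak rate.
3. Dilute elevenfold into H₂-equilibrated buffer at 30°C, with 1 mM benzyl viologen final. Monitor 545 nm for 200 minutes so that slow starters are not missed.
4. Calibrate in the same plate with titanium(III) citrate-reduced viologen to match the light path. Calculate µmol H₂/min/mg as blank-corrected slope per minute × mL ÷ (2 × absorbance per mM × mg protein), since each H₂ reduces two viologens.
5. Run untreated and desalted-only portions alongside each new isolate, because the benefit is not established across species.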